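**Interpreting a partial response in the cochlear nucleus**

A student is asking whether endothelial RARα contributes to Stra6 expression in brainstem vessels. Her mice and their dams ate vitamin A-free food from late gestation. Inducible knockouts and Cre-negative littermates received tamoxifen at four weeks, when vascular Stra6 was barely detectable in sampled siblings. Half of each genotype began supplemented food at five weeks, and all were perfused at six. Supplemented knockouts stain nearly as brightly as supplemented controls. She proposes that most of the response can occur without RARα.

Her reading is reasonable, and a standard comparison of the groups will test it. Bright staining in a knockout is deceptive when the diet has induced the target before the receptor is removed. Expression from that earlier period can remain for weeks, and the experiment must then be repeated with the ligand withheld until after deletion. Here, Stra6 was barely detectable when tamoxifen was given, and vitamin A came a week later. There was essentially no expression to carry forward, so she needs neither a new cohort nor a longer wait.

The analysis proceeds as usual.

1. Verify that RARα was lost from the endothelium of the region being scored. Cells that escaped recombination would respond normally.
2. Check the meninges and choroid plexus. They express Stra6 regardless of diet and show whether staining worked in sections with faint vessels.
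3. With the group labels hidden, trace CD31-positive vessels in matched sections of the posterior ventral cochlear nucleus. Record the percentages of their length with strong and weak Stra6 staining separately.
4. Average the sections from each mouse, so that the animal is the unit of analysis.
5. For each genotype, subtract the unsupplemented mean from the supplemented mean to obtain induction. Confirm that controls responded clearly.
6. Calculate dependence as 1 − (knockout induction / control induction), and give a confidence interval.

If deletion was efficient and the interval includes only small values, she can conclude that most Stra6 induction in these vessels does not require endothelial RARα. A wide interval would instead mean that the data are too imprecise to settle the size of its contribution.

The conclusion should stay within what was tested. It does not identify the receptor that carries the response, although RARγ is a natural candidate, and it does not address how expression is maintained over later months.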